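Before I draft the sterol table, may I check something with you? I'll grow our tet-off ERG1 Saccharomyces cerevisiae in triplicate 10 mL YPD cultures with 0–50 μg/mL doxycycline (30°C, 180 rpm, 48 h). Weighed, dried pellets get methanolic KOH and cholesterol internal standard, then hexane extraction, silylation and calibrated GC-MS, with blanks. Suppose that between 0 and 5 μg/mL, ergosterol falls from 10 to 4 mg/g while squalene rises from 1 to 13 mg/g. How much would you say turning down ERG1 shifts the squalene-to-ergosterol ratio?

Let's put the two ratios on the board. Without doxycycline we have 1/10, or 0.10, and at 5 μg/mL we have 13/4, or 3.25. Now suppose that shift misled us despite clean blanks and good calibration. Where could the error hide?

One place is the drug itself, since every repressed culture also contains doxycycline. If it disturbed sterol synthesis independently, our analytical controls would never notice. But it would have to account for a sizeable part of a thirteenfold squalene rise, and 5 μg/mL is an ordinary tet-off dose with little effect on yeast growth or gene expression. Squalene is also the immediate substrate of Erg1, so its accumulation alongside falling ergosterol is just what repression predicts. A treated parental strain could confirm this, but we have little reason to expect a substantial correction.

The other place is extraction, because added cholesterol cannot report how completely we release lipids from cells, and squalene may be recovered differently from sterols. However, pellet weight and the internal standard cancel within each ratio, and any constant recovery bias cancels between the two ratios. We would need relative recovery to change severalfold with treatment, which is unlikely with identical saponification and hexane extraction.

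So we can report that turning down ERG1 raises the squalene-to-ergosterol mass ratio from 0.10 to 3.25, about 33-fold, at 48 h. That combines a 13-fold rise in squalene with a 2.5-fold fall in ergosterol.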